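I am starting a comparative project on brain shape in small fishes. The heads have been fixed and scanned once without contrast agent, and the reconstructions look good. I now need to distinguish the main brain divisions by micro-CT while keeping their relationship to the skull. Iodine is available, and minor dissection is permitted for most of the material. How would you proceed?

The standard move is to stain each head whole, which turns the lenses into dense, iodine-rich balls that harden the beam. Brain lying near them may then read artificially low, even after calibration and despite good unstained reconstructions. This is a provisional finding of unknown magnitude, so watch for orbital streaking as you go.

I would therefore excise both lenses beforehand. Prevent the head from drying, enter through a small limbal incision at the cornea's edge, and section the suspensory ligament and accommodatory muscle. Take each lens out without straining the eye, leaving the cup in its socket and the cranium closed.

Next, stir the heads in room-temperature aqueous stain containing 1% iodine and 2% potassium iodide (w/v). Four daily baths of 50 mL are a reasonable start for a 9 cm fish. Rescan a test specimen between baths, and end when its slowest division is well defined, contrasts strongly and shows a declining interquartile range. Record shrinkage by division.

Where cutting is forbidden, retain the lenses and treat nearby intensities cautiously. Armoured or bigger species will need separate timing tests.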